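Binding measures only the sites that are open to it. Take C1r, a plentiful blood protein. Small antibodies that grip it tightly when it is pure can miss it in serum, probably because it travels inside a larger complex that covers their footholds.

Or take the membrane protein mouse TMC1. It can sit on the cell surface and largely escape a surface label, probably because its reactive lysines are pressed against the membrane or tied up. In both, plenty looks like little.

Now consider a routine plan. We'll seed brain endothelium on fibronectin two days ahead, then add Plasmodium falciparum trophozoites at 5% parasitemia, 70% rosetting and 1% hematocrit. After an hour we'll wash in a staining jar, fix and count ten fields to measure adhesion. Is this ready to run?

Ask whether the binding surface is free, because a crowded one will score low. The parasite's adhesin corresponds to C1r, the endothelium to the antibody, and the rosetted red cells, probably, to the concealing complex. You risk reporting no adhesion for a line that can adhere.

You can free C1r by breaking up its complex, but purify these mature cells and they aggregate. So make two changes. First, add unpurified rings and coculture overnight, letting them land before rosettes develop. Second, abandon the jar, which can dislodge these weakly bound cells. Rest the slide inverted on supports in warm medium for 30 minutes. Findings elsewhere are mixed, so check both starting stages using that gravity wash.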